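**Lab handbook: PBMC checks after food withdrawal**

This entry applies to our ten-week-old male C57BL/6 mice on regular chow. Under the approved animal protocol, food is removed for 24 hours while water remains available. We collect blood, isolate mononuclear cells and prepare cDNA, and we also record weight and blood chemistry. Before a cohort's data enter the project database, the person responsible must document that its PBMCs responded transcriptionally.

It is customary to confirm fasting with PPARα targets, but that choice can fail a perfectly good mouse cohort. These genes rise in human PBMCs, whereas in mouse PBMCs at 24 hours Cpt1a and Slc25a20 are not clearly induced and Plin2 goes down. The reason is unknown.

1. **Assay Srebf1, Insig1 and Scd1, expecting each to fall.** This choice matters most. Fasting lowers insulin, which represses lipid synthesis controlled by SREBP-1.

2. **Run a pilot.** The evidence is slim and other labs' results are inconsistent, so establish the direction and size of the changes here. Make sure fed expression leaves room to measure a decrease. Revalidate whenever sex, strain, diet or fasting duration changes.

3. **Test extra markers in mouse PBMCs first.** Lpcat1, Vav3 and Inpp5a climb in fasted liver but stay level or fall in PBMCs. Some human PBMC markers may be undetectable in mice.

4. **Collect fed blood two hours after lights-on.** Mice eat mainly in the dark, and a partly fasted baseline could conceal repression. About a week later, sample the same animals at that hour after the fast, keeping time of day constant.

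5. **Confirm the physiology.** Expect glucose and insulin to drop, β-hydroxybutyrate to reach about 1 mM and weight to fall by roughly 13%. This separates a failed fast from a failed readout.

6. **Calculate paired fold changes.** Use ΔCt = target Ct − mean reference Ct, ΔΔCt = fasted ΔCt − fed ΔCt, and fold change = 2^(−ΔΔCt). Judge the whole cohort, because low starting expression tends to give smaller drops.

7. **Accept the cohort when the physiology fits and all three fold changes are below one.** Flat Cpt1a or lower Plin2 is no reason for rejection. If the panel itself is flat, review baseline feeding, detection limits and cell composition, since bulk RNA also reflects which cells are present.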